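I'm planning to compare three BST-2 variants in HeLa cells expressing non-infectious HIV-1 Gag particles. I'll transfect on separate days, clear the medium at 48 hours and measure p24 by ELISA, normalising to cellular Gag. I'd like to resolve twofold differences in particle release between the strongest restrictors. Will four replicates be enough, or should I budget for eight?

Before counting replicates, notice that you're assigning a whole total to one of its parts. The other parts then get counted too, and repetition only makes that error more precise. Sports scientists meet this when they score hydration as drink minus urine: stool water counts as retained, however many volunteers they recruit.

Your uninvited contribution is p24 outside particles, which tethering probably doesn't hold back. It could form a floor under your strongest variants, so that quite different proteins look equivalent even with eight replicates.

Under restriction, the bulk of supernatant p24 may not sediment. What reads as 5–8-fold in cleared medium can be about 20–40-fold in pellets, so your planned ratios are probably lower bounds. Reports conflict, so spend the first run checking. Include every variant and a control without BST-2, pellet equal volumes at 23,000 g for three hours, and measure input, pellet and supernatant to verify recovery. If the pelletable fractions match, keep your simple assay. If they differ, use pellets throughout, and choose the replicate number from the day-to-day spread of their log ratios.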